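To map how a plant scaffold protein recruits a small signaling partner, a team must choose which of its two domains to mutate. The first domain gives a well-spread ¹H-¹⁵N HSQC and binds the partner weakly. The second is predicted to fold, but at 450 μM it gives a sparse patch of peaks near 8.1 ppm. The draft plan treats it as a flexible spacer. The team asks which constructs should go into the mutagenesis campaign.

The choice depends on whether the second domain really is a spacer, so consider how its spectrum arises. Folding disperses amide shifts, but detecting them requires fast tumbling. Aggregation slows tumbling and erases rigid residues first. A sparse central patch can thus come from either an overlapped coil or the loose ends of aggregated, folded molecules.

Association weakens on dilution and often with mild detergent. It follows that the team should rerecord near 20 μM, acquiring far longer, then raise CHAPS gradually to about 10 mM at fixed pH and temperature. If dispersed peaks return and the total approaches residues minus prolines minus one, the domain is probably folded.

Detergent may also disturb a binding surface. Evidence for that is slight, but omitting it settles the concern. Mix ¹⁵N-labeled partner with a small excess of unlabeled domain in plain buffer, alongside a nonbinding control domain. By the same tumbling argument, binding may erase peaks instead of moving them.

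Finally, because aggregates can stick indiscriminately, compare affinities for the first domain and the pair. If the pair binds substantially better, mutate both domains within that construct.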